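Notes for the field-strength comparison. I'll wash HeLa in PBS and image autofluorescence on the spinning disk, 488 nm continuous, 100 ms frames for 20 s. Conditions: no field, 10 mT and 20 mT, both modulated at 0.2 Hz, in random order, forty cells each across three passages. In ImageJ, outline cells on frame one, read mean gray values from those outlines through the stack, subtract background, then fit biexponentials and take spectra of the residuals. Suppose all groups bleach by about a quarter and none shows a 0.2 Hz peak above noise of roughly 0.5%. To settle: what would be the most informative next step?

Once washed into plain PBS, a HeLa cell loses its glucose and glutamine. Over tens of minutes its redox balance drifts and, without calcium and magnesium, it begins to round up. Could it have left the responsive state before imaging? That would require losing much of its excitable flavin or nearby electron donors. Brief starvation tends instead to oxidise flavins, preserving the form that absorbs at 488 nm, while protein donors remain. Rounding is also too slow to move the cell appreciably outside its outline in 20 s.

Under illumination, the cell loses a quarter of its fluorescence while experiencing four field cycles, so most of the signal survives, and a smooth biexponential should absorb little of any oscillation. Its radical pairs, however, would sense field magnitude regardless of sign. A sweep between zero and the peak gives a 0.2 Hz response, whereas a symmetrical sweep through zero gives 0.4 Hz. If the drive is bipolar, that frequency can be checked in the existing spectra.

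With no peak at the appropriate frequency, the reading is that these cells show no modulation above roughly 0.5% under these conditions. The most informative next step is a positive control: a known field-sensitive solution, such as FMN with tryptophan, imaged in the same chamber with the same waveform and analysis, with the field verified at the sample position. Dimming it to cellular brightness makes the test fair. Clear modulation would support a real cellular null at this sensitivity, while its absence would point to the apparatus or analysis.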